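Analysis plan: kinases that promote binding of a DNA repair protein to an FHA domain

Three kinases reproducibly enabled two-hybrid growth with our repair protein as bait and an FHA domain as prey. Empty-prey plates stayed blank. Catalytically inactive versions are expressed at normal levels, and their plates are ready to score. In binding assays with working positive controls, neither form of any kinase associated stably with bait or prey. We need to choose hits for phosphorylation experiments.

We will use the ordinary filter, advancing kinases whose inactive versions lose growth and setting the others aside. That filter can mislead when a kinase physically links bait to prey, because the link can sustain growth and conceal a real contribution from phosphorylation. These kinases bind neither partner stably, so there is no sign of such a link and no reason to widen the follow-up. Loss of growth will be read as a requirement for catalysis in yeast, and the selected kinases will proceed to the planned tests of bait phosphorylation.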